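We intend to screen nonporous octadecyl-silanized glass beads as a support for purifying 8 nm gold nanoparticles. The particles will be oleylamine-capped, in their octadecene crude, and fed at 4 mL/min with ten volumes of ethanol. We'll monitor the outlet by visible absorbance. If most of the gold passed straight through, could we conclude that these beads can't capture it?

Best answer: Your test offers the beads a precipitate, with much of its original liquid dissolved away. A support that collects particles inside a clinging film can look useless when the solvent keeps that film from forming.

Octadecene would supply your film, and ethanol attacks it. Quantum dots precipitated this way don't stick independently. Gold might behave similarly, so breakthrough could lead you to reject a workable support. It would count against that loading condition only.

Give the beads a fair test under methanol, which leaves the oil as a second phase able to wet them. Since gold is unproven here, shake a little crude with beads and methanol, and see whether the colour transfers onto the glass. If it does, condition and load in methanol. Rinse with methanol for twice the dye-clearance volume, and only afterwards with a quarter as much ethanol, watching for escaping gold, before eluting with hexane.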